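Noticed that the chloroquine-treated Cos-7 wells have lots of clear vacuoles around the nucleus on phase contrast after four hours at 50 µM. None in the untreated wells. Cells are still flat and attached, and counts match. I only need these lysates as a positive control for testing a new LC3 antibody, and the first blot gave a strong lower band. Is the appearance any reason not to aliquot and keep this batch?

No, go ahead and aliquot it. Clear perinuclear vacuoles are expected after four hours of 50 µM chloroquine, which accumulates in lysosomes and endosomes and makes them swell. The same loss of lysosomal function makes LC3-II build up, and flat, attached cells with matching counts give no reason to worry about toxicity.

The strong lower band fits LC3-II, which runs at about 14 to 16 kDa, below LC3-I at about 16 to 18 kDa. A weak upper band is fine, as many antibodies favor the lipidated form.

LC3 tolerates storage and repeated thawing poorly, so add sample buffer, heat at 95 °C for five minutes and freeze single-use aliquots at −80 °C. Keep some untreated lysate the same way, since a lower band that strengthens with chloroquine is much better evidence for the antibody than a band alone. Around 10 to 20 µg per lane on a 15% gel, transferred to 0.2 µm PVDF, should serve well.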